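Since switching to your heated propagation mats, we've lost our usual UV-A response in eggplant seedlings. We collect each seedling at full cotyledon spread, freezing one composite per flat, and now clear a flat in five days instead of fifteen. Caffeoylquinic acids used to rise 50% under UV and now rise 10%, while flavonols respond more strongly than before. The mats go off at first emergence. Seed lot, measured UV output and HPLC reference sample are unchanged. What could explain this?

My best bet is that the mats have changed the mix of seedlings in your composite. Warmth speeds and synchronises germination, so a composite that once included many slow, long-exposed seedlings now contains mostly fast, young ones. Even at the same cotyledon stage, early and late seedlings can differ in phenolic composition and treatment response. Your late ones may have supplied the caffeoylquinic acid rise while diluting the flavonol response, though this needs testing in eggplant. Fewer days of UV could contribute, so compare days from emergence to collection if you have records.

Heat could also act directly, since warmth during germination can alter later phenolic metabolism. Look at absolute concentrations first: if caffeoylquinic acids have risen in the controls, a higher baseline may be masking the response. Also check substrate temperature and moisture, because heated flats dry faster. Aim for about 25 to 28 °C at seed depth.

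To separate these explanations, grow heated and unheated flats with and without UV-A, ideally four of each. Freeze each flat's first five days of picks separately from later ones and test UV within cohorts, with flat as a random effect. Record each cohort's share of dry mass, since UV could shift a composite just by delaying seedlings. Also mark emergence dates with coloured toothpicks and sample a subset at matched times, say three, six and ten days after emergence, noting cotyledon stage.

If only late emergers respond strongly, they probably drove your old result, and longer UV may not restore it. If the responses agree at matched exposure, keep the mats and harvest after a fixed number of UV days. If heated seedlings differ throughout, lower the setting or switch off earlier.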